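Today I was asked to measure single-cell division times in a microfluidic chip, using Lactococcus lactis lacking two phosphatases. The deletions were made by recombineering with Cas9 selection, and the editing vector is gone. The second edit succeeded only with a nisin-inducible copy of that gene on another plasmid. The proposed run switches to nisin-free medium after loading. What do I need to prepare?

Recovery after Cas9 selection reflects editing efficiency as well as viability, so these cells may not need their plasmid. Switching medium could leave enough leaky expression to hide slow division.

I will first passage without antibiotic or nisin, pick sensitive colonies and verify them by PCR. I will sequence the parent and the strain before and after curing, testing extra mutations by restoration and by separate disruption. The verified null goes into the chip beside plasmid-free controls, without additives. Only if no reasonably healthy, suppressor-independent clone emerges will I deplete, measuring leftover protein.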